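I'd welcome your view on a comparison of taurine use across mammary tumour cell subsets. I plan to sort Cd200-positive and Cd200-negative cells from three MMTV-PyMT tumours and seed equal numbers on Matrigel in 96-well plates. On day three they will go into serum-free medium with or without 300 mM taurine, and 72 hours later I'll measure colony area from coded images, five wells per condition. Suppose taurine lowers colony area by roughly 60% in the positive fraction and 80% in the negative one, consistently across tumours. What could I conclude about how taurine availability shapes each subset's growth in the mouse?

Let's start with what the cells experience when we add 300 mM taurine. Taurine is a zwitterion at culture pH, so it contributes roughly 300 mOsm/kg to a medium already near 300. We have doubled the osmolality. Mouse plasma taurine is roughly several hundred micromolar, so we are also hundreds of times above circulating levels, and far beyond saturation of the taurine transporter.

Could the cells absorb enough to cancel the osmotic load? Taurine crosses membranes poorly by itself, and transporter uptake takes hours, whereas water leaves within minutes. The cells will shrink, and although some may adapt, hypertonicity of this size commonly arrests or kills mammalian cells, with serum withdrawal adding to the stress. It could readily account for the entire 60 to 80% loss of area. Our untreated wells cannot separate this from a taurine effect, and agreement across tumours doesn't help, because each gets the same shock.

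Can we rescue the comparison because both subsets see the same medium? Only if they tolerate hypertonicity equally, which we have no reason to assume. Differences in volume regulation, colony structure or readiness to undergo apoptosis could easily leave 40% of control area in one and 20% in the other. Better taurine uptake might even protect one subset, but that would reflect osmotic adaptation in this dish.

So we could conclude that Cd200-negative colonies are more sensitive to this strongly hypertonic, taurine-supplemented medium, but essentially nothing about how taurine availability shapes either subset in the mouse. We should instead titrate from taurine-free medium through roughly 10 µM to 1 mM, checking osmolality. If we keep 300 mM, it needs an osmotically matched mannitol arm, which I would expect to suppress growth heavily too. A claim about the mouse would then require altering taurine supply or Slc6a6 in tumours and following each subset.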